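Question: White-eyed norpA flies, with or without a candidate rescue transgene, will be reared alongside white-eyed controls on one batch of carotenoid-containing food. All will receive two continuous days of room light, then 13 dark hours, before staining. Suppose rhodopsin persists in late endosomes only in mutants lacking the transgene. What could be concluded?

Model answer: Unequal vitamin A supply could alter rhodopsin levels, but all groups eat the same food. The design also uses a gentle stimulus to expose a stimulus-dependent fault, which can make defective cells seem normal. That is the risk in mild crumbs mutants, whose Arl8 assay calls for 12-hour days at 2,100–2,500 lux.

Such masking requires the light to be too weak for the particular mutant and readout. This room-light schedule is known to reveal rhodopsin retention in white-eyed norpA flies, and the retention in mutants lacking the transgene would confirm that it had done so. The result would support rescue of the retention defect, and the experiment should go ahead in room light as planned.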